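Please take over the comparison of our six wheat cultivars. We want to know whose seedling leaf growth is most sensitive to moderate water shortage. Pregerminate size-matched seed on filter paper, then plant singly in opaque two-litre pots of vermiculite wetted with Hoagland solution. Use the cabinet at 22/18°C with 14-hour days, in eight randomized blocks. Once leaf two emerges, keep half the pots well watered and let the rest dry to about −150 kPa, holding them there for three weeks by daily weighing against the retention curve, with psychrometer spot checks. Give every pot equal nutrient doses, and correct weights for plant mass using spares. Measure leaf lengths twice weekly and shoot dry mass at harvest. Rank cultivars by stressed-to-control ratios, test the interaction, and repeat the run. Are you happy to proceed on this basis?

Leaf length and shoot mass respond to anything that limits growth, so a low ratio indicates drought sensitivity only if water supply is what separates the pots. Inherent vigour could confuse the ranking, but size-matched seed and each cultivar's own control largely remove it. Larger plants also dry their pots faster and could look sensitive merely through harsher exposure. Daily weighing to a common target limits that difference, particularly with single seedlings in two litres, and the spares prevent plant mass from being counted as water.

Nutrition could imitate drought if stressed pots received less feed, but equal doses remove that difference. Drying does concentrate the remaining salts, adding osmotic stress that a matric retention curve would miss. The psychrometer, however, responds to matric and osmotic potential together, so a substantial buildup would appear as readings more negative than expected. The planned spot checks therefore cover it. Poor aeration could depress the controls and hide a response, but that is unlikely in uncompacted, freely draining vermiculite.

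Dry vermiculite conducts water poorly, and daily additions will wet it unevenly, so roots will not experience exactly −150 kPa throughout. This makes the target a nominal description of a shared regime without invalidating the comparison. Gradual drying also means that leaf two may finish much of its growth before stress develops. Three weeks at the target should allow later leaves to grow wholly under treatment, and twice-weekly measurements will capture them. If the cultivars were equally sensitive, their ratios would be similar despite differences in size, and their order would tend to shuffle in the repeat run. The design can therefore reveal an absence of real differences as well as their presence.

The comparison should proceed as planned. The risks from unequal drying, nutrition and starting size are already controlled or detectable. Confidence is fairly high that it will identify substantial differences in seedling sensitivity under this regime, although closely matched cultivars may remain tied.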